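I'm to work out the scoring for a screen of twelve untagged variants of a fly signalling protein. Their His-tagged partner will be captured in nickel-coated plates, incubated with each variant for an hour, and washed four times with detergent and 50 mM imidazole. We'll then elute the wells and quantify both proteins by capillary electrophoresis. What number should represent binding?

My instinct is variant over partner, well by well. But that makes one half of an interacting system the standard for the other, and if both halves respond, the quotient misstates the change. It reminds me of mouse ears given ultraviolet on one side: the shaded side loses deep pigment, so using it as the control inflates the exposed side's gain.

My standard would more likely move upward. Strong binders might keep more partner in the well, get divided by more, and end up resembling weak ones. I'd miss the moderate defects.

Bait recovery can rise with prey binding on stringently washed cobalt beads. I can't assume that for plates, so I'll test it with partner-only wells in independent runs. Every variant also needs partner-free wells at each dose. My score will be background-subtracted variant at fixed partner input, relative to wild type. I'll list recovered partner separately, and divide by it only if it matches the partner-only wells apart from random scatter.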